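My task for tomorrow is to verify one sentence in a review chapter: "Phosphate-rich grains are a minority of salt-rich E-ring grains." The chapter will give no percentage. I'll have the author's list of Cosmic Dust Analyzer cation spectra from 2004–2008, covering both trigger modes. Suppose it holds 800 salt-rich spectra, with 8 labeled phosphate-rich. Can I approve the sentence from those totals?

Spectra recognized as phosphate-rich in this period turn up chiefly among impact-triggered recordings, although ion triggering accounts for most of the salt-rich class. As a result, a share taken over the entire class is close to a third of the share among impact-triggered spectra. If the chapter quoted an abundance, or compared one with a nearby threshold, I would need to work out both.

All it says is "a minority", which puts the threshold at one half. I'll go through the normal count with that in mind.

First, I take the numerator from the author's labels. On the supposed totals, that is 8 phosphate-rich spectra.

Second, I take the denominator that the sentence names. It speaks of salt-rich grains, so I use the 800 salt-rich spectra and leave other kinds of E-ring grain out.

Third, I divide. The share is 8/800, or 1%.

Fourth, I attach the counting error. The standard error is √(0.01 × 0.99/800), about 0.35 percentage points, so a generous upper figure would be around 2%.

Fifth, I compare that with the claim. The share would have to grow fiftyfold to reach one half, and even the generous figure would have to grow twenty-five-fold. A factor of about three leaves it at a few percent. The sentence therefore reads the same under either denominator, whatever lies behind the link with trigger mode.

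That means I have no reason to ask the author for event headers, split the list or reclassify any spectra. None of that work could change the word "minority", and there is no printed number for a reader to carry into another calculation.

If the totals are as supposed, I'll put the ordinary whole-class arithmetic in my note to the editor and approve the sentence as written.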